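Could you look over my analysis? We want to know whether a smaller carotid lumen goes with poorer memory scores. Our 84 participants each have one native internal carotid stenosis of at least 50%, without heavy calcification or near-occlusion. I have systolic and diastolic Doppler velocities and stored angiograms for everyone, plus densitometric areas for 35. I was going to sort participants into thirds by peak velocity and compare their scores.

Measure lesion length before forming those groups. From about 7 mm upward, longer stenoses tend to produce faster jets through the same area. Your fastest third would mix tight lesions with long, roomier ones, which could blur or distort any association with memory.

1. On each angiogram, measure the whole narrowing, L, in mm, using the diastolic view where it is longest. Flag anything under about 7 mm.
2. Estimate area in mm² as 0.31 × L/(PSV − 2.02) and as 0.12 × L/(EDV − 0.63), using the highest peak-systolic and end-diastolic velocities in m/s. Remeasure if the answers clash.
3. Discard estimates larger than the normal distal lumen or based on velocities near or below the subtracted constants. Expect to lose a quarter or more, and report who drops out.
4. Since other groups have had mixed results, refit velocity against length divided by area in your densitometry subset. Hold participants out to check that this beats velocity alone and leaves no error trend with length.
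5. If it does, relate memory to estimated area, with your usual covariates, remembering that each area is approximate.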